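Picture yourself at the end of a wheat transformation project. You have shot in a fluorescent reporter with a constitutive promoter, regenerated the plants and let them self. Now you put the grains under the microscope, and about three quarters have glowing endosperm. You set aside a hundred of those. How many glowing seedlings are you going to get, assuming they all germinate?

Most of you will say a hundred, since the two sperm cells in a pollen grain are genetically identical, as are the egg and polar nuclei. But that argument concerns inheritance. An embryo can carry the gene and leave it switched off, whatever we call the promoter.

Ninety is a better guess, although it rests on one cultivar and one construct. And here is what matters most: your particular event might give you nearly a hundred, or it might give you zero. Your lovely three to one ratio cannot settle which.

So you ask each event directly. Take some bright grains and some dark ones, note each endosperm, grow each embryo for a few days, and look again. Call the bright grains with bright seedlings a, and the bright grains with dark seedlings b. Your answer is a hundred times a/(a+b).

Notice what happens when a is zero. Sowing a thousand won't help. That is why you hold on to several events and make your last selection on the seedling itself.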